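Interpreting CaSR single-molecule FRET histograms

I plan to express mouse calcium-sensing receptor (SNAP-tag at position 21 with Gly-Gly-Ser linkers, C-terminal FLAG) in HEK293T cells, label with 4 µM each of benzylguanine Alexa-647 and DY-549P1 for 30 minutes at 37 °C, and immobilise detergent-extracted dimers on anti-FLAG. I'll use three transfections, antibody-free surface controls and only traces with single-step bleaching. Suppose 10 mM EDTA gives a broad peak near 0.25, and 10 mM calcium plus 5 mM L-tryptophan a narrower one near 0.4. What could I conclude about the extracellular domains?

With a Förster radius of roughly 6 nm, efficiencies of 0.25 and 0.4 correspond to about 7.2 and 6.4 nm. Labelling should not be limiting: micromolar substrate reacts with SNAP within minutes, and up to half the dimers will carry the required dye pair.

The roughly 20 kDa tag could hinder activation, but it sits on a flexible linker at the amino terminus, outside the ligand cleft. Calcium at 10 mM is several times the usual half-maximal concentration of roughly 3 mM, which tryptophan lowers further. A severalfold sensitivity loss would be needed to leave most receptors inactive, and a clear shift to one narrower peak argues against that or a jammed receptor. A signalling titration would matter chiefly for claims about native potency.

Peak width needs more care, because submillisecond motions average out within camera frames lasting tens of milliseconds. Breadth beyond photon noise indicates slower exchange or differences between molecules.

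The supported conclusion is that calcium plus tryptophan rearranges the extracellular domains from a heterogeneous, probably flexible inactive ensemble into a more uniform active-like conformation, bringing the amino-terminal probes roughly 0.8 nm closer. This fits cleft closure with dimer reorientation, although one distance cannot separate those movements or each ligand's contribution.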